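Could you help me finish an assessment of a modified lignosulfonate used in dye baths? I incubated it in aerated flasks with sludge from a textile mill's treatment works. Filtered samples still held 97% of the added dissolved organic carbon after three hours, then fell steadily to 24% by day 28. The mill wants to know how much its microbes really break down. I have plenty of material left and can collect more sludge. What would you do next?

I would repeat the incubation, measuring oxygen consumption and dissolved carbon in the same sealed bottles. Your early sample excludes only rapid sorption. Later breakdown products could cling to sludge or glass and produce that same steady fall.

Use 100–500 mg/L washed solids, at 2.5–4 mg per mg test carbon, with CO₂ traps and ample headspace. After 28 days, subtract the sludge-only uptake and divide by the dose's measured chemical oxygen demand, since its formula is uncertain. Give the mill that percentage, which may be far below your 76% removal.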